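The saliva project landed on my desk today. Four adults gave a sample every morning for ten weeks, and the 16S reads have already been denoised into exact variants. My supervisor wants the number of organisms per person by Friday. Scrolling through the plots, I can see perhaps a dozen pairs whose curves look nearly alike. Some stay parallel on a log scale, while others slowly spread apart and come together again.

My first impulse is to fuse the parallel pairs and leave the rest. But species shed from the same surface could stay parallel, and copies within a cell could spread apart if resident strains carry them in unequal proportions. The plots only tell me where to look.

I'll take the pairs that correlate within a person in both reads and relative abundance, classify them against the Human Oral Microbiome Database, and note their mutual identity. What I really need is whole genomes for those taxa and their neighbors, so that I can find each variant's best full-length match in every one.

Two exact matches at different loci in one genome, plus tight tracking, will count once, even with some drift. I'll compare reads with copy numbers and look for mornings when one variant thrives alone. Sequences that fit different taxa, and miss each other's genomes by far more than those genomes' copies differ, will count twice. Close pairs never found together stay open, since the right strain may be missing. Friday's answer may have to be a range.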